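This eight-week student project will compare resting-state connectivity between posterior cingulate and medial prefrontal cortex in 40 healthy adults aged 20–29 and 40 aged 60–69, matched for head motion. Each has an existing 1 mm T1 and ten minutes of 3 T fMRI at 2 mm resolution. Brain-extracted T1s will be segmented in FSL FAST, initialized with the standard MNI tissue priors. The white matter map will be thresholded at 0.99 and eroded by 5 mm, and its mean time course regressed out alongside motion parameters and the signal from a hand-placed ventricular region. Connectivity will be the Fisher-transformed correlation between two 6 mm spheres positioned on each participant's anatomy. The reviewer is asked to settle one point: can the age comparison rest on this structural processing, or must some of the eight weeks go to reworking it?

We first meet a possible age bias in the priors, because the MNI template represents young brains and older people tend to have larger ventricles. But the priors only initialize FAST here. The final classification is driven by each person's intensities, so dark ventricular fluid is very unlikely to finish as 0.99 white matter.

Where else could tissue be misassigned? Age-related white matter lesions look dark on T1 and may be labelled grey matter. That would matter if we measured grey matter volume or used that map to define our seeds, but we do neither. Those voxels simply leave the nuisance mask. The more harmful direction is cortex entering the mask, since we could then regress out real network signal. Reduced tissue contrast with age might blur the boundary, but the strict threshold and 5 mm erosion remove that border.

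Erosion also enlarges any holes, so some older participants may have smaller masks. We only need a mean time course, though, and a modest core of deep white matter supplies one. When we carry the mask into functional space, the margin is two and a half voxels, enough for ordinary registration error and partial volume effects. Finally, the ventricular region and both spheres are placed on individual anatomy, so segmentation errors have no route into them, and motion is already matched. Atrophy within the spheres and vascular ageing bear on how we interpret a difference, but rebuilding the white matter mask would change neither.

We can therefore rest the age comparison on this processing with good confidence, and none of the eight weeks needs to go to reworking it. As the masks are produced, we should just view each over its functional image to confirm that a sensible core remains.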